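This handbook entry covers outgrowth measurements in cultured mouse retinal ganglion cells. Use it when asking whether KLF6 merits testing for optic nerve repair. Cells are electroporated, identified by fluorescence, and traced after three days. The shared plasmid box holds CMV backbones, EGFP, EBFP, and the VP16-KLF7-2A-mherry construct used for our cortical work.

A quick swap into the KLF7 vector could wrongly dismiss KLF6.

1. Express KLF6 untagged, with its stop codon. Appending 2A-mCherry can remove most of its growth effect, although VP16-KLF7 works that way.
2. Add one part separate EGFP plasmid per four parts KLF6 or EBFP control, keeping total DNA equal. The excess means most green cells receive both plasmids.
3. Stain green cells for KLF6, because co-delivery varies between cell types.
4. Validate any linked version against untagged KLF6, because the limited evidence comes from rat cortex.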